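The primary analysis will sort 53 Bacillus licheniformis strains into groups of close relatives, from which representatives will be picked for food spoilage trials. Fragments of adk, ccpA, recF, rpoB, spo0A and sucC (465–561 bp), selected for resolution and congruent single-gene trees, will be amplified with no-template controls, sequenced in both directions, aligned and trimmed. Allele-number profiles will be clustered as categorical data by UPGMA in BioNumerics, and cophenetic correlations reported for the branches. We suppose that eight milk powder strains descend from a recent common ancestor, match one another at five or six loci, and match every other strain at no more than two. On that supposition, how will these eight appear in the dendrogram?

A categorical comparison responds only to whether two strains carry the same allele at each locus. With six loci, pairwise similarity moves in steps of about 16.7%. On the stated supposition, every pair of milk powder strains scores 83.3% or 100%, while every comparison between one of them and an outsider scores 33.3% or less.

One concern is that allele numbers discard the amount of sequence change, so a single substitution counts as much as a heavily diverged fragment. This can distort deep branches, where strains differing slightly at every locus look as remote as truly distant ones. To disrupt this group, however, an outsider would have to match a member about as well as the members match each other, at five loci, and none exceeds two. Equal weighting is even helpful among close relatives, since one recombination event can introduce many substitutions at once.

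Another possibility is that matches reflect something other than descent, such as common alleles or carried-over PCR product. Widespread alleles would also produce matches with outsiders, and contamination would have to dominate five or six separate amplifications while escaping the no-template controls and leaving clean traces. Neither is a plausible explanation here. If the eight were unrelated, they would share few alleles and be scattered among the other strains, because their source plays no part in the calculation.

UPGMA joins the most similar groups first, and averaging cannot push similarities within the eight below 83.3% or those to outsiders above 33.3%. The eight will therefore form one tight, exclusive cluster. Identical profiles will join at 100%, single-locus variants will join at about 83%, and a long stem will connect the cluster to other strains at about 33% or less. Its cophenetic correlation should be high wherever there is enough variation to calculate one, although there will be little internal resolution. The eight can reasonably be treated as one group when choosing representatives for the spoilage trials.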